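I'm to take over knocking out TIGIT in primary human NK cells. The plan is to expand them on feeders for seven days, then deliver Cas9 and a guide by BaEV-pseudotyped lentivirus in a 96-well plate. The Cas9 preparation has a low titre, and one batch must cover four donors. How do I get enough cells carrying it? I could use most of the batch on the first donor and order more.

What stands out is that a scarce BaEV vector would meet expanded NK cells in watery medium, about 0.8 centipoise. Quintupling my dose would only roughly double delivery. Bringing the medium to 3 centipoise with methylcellulose should raise it around five- to eightfold, with no detectable loss of viability or killing. I'll look up the percentage giving that viscosity for the 56 kDa grade, then add 3% stock at final volume × that percentage / 3. Commercial enhancers add nothing on top. Each donor gets 24 hours in thickened medium, followed by a warm wash.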